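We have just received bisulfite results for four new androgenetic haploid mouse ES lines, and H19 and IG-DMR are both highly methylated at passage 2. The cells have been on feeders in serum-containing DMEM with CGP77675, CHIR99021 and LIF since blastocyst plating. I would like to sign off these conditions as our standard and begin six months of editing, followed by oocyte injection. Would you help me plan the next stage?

Signing off now would mistake a good starting state for stable maintenance. Cells in this medium typically have good early imprints, then lose methylation at both regions over later passages and produce fewer live pups.

Move all four lines now into serum-free DMEM/F12 and Neurobasal, mixed 1:1, with N2, B27 and 2 mM GlutaMAX, and leave them there. Continue the feeders, antibiotics, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF without interruption. Do not postpone this until methylation drops, because you cannot expect lost imprints to recover.

Write the standard in two stages, with 15% serum for the outgrowth and first one or two passages and none afterward. Keep that initial stage, as it is what allows the outgrowths to be passaged.

During editing, sort regularly for haploids. Repeat bisulfite sequencing of both regions on each finished clone, and inject only those highly methylated at both. The approach has been followed in only a handful of lines, so include a late-passage assay before you approve your standard.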